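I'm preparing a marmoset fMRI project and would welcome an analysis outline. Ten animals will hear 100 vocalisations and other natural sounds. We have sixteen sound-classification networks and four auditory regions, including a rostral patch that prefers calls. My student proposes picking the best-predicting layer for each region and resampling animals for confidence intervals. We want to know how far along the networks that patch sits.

Resampling animals won't reveal whether the answer depends on your metric. In human auditory fMRI, regression and representational similarity analysis (RSA) each yield reproducible group-averaged layers, but agree only weakly. The size of this effect in marmosets isn't established.

Why do they differ? The cause is unknown. Regression's ability to downweight features the brain lacks is one possibility, and normalisation or voxel pooling could also be responsible. The plan is the same regardless.

For each animal, take the regional median of voxels' best layers, judged by noise-corrected explained variance from cross-validated ridge regression. For RSA, z-score units and voxels, compute one minus Pearson correlation between all sound pairs, and choose the layer whose dissimilarities give the highest Spearman correlation with the region's. Average relative depths, from 0 to 1, over animals.

Across network-region pairs, correlate depths between animal halves within each metric, then between metrics. Agreement well under both reliabilities signals method dependence. Compare the patch with other regions under each metric, paired within network, and place it only as precisely as both allow.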